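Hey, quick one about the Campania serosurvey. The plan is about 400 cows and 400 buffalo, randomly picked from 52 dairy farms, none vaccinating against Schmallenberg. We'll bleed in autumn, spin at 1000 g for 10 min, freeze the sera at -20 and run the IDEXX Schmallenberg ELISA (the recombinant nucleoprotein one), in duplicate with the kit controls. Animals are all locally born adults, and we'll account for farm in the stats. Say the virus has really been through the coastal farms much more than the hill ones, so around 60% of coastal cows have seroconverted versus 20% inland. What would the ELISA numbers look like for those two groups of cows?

The ELISA detects antibodies binding the viral nucleoprotein, reported as a sample-to-positive (S/P) percentage against the kit controls. Those antibodies usually last for years, and in unvaccinated, locally born adults they reflect local infection. Related Simbu viruses can cross-react, but they'd have to be circulating widely to shift your figures, and there's little reason to expect that in Campania.

So expect roughly 60% of coastal cows and 20% of inland cows to test positive. Both groups should show a low S/P cluster of negatives and a broad, higher cluster of positives, with a few borderline sera. With 200 cows in each, that's about 120 versus 40 positives, give or take farm-to-farm variation.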